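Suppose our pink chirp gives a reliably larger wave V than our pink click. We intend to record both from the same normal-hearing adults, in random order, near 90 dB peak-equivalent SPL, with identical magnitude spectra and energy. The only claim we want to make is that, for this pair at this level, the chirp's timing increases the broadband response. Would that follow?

A reviewer might suspect that the chirp simply delivers more energy, but your matching excludes that.

Your measure is a sum, and the manipulation can help some of its parts while harming others. Such a total is a poor guide to any single part.

Here, loud chirps enlarge the apical contribution but shrink the basal one, probably by splitting its on- and off-frequency drive. A pink tilt adds to the loss and not to the percentage apical gain, giving less wave-V benefit than white.

That may well happen in your listeners, but your claim concerns only the net outcome, which already includes it. A basal loss works against an increase and cannot manufacture one. So yes, it would follow. Compare broadband amplitudes within listeners, report the paired difference with its confidence interval, and state the conclusion as you've worded it.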